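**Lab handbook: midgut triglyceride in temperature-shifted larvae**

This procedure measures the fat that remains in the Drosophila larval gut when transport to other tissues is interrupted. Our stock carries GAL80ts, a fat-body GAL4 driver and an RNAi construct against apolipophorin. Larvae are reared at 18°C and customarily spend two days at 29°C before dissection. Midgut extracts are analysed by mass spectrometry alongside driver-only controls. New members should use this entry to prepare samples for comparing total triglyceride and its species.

Keep the two-day induction. An early harvest, at about 6 hours, is needed when export is blocked with dominant-negative dynamin in enterocytes. In that case droplets build quickly and are strongly reduced by 24 hours, possibly because uptake fails as well. This stock depletes lipophorin and leaves enterocyte dynamin alone. Lipophorin depletion causes sustained retention, so there is no brief peak to catch.

1. Collect eggs over a short interval and rear both genotypes at 18°C on the same batch of food. Age and diet both affect gut lipid.
2. Transfer larvae to prewarmed food at 29°C, shifting the driver-only controls in the same way. This keeps temperature effects out of the comparison.
3. Leave them for the usual two days. RNAi needs time to act, and existing lipophorin must turn over, so a few hours could give an incomplete block.
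4. Check developmental stage at harvest and compare like with like. Lipophorin depletion can slow growth.
5. Stain a few siblings with Nile red. Expect abundant large midgut droplets. If they are missing, check the genotype and the extent of knockdown.
6. Dissect midguts in cold buffer, remove any attached fat body and freeze independent pools promptly. Fat body is rich in triglyceride and would distort the measurement.
7. Assay spare guts for total triglyceride, then add a suitable amount of internal standard to each sample before extraction. Images cannot tell you the fold increase.
8. Measure the extracts and divide triglyceride by polar lipid. This corrects for differences in the amount of tissue collected.
9. Report totals and species proportions against the controls, with variation between pools. A prolonged block may alter composition as well as quantity. Read an increase, supported by the staining, as lipid retention in the ordinary way.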